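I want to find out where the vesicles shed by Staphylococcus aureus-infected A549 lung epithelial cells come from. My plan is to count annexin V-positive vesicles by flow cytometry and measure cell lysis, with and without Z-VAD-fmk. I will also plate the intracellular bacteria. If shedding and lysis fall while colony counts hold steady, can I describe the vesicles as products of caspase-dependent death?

That result would support only "Z-VAD-fmk-sensitive" shedding and death. The drug also inhibits purified staphopain A, an S. aureus protease that accelerates the killing of lung epithelial cells, so its target in your wells could be bacterial. Steady colony counts cannot exclude this, since they do not measure protease activity.

First try infecting parental and caspase-deficient A549 cells without inhibitor, comparing lysis and vesicles per seeded cell. Finding cleaved caspases in the vesicles would not show that they were needed. Attribute the vesicles to caspase-dependent death only if the deficient cells both die less and shed less.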